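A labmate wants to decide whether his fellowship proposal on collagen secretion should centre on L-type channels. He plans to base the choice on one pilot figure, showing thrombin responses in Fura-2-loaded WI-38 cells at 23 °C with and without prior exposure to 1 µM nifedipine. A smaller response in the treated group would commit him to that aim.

This figure could misdirect the fellowship. Nifedipine by itself increases the Fura-2 signal in these cells, so a smaller subsequent response need not mean channel block.

He should acquire baseline first, then follow the whole drug exposure beside a vehicle control. A drug-specific increase disqualifies nifedipine. The next thing to attempt, though unvalidated here, is depolarisation with roughly 50 mM KCl replacing equivalent NaCl, checking any entry with a chemically unrelated L-type blocker. He should commit to the aim only if that blocker leaves resting signal unchanged and reduces both potassium and thrombin responses.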